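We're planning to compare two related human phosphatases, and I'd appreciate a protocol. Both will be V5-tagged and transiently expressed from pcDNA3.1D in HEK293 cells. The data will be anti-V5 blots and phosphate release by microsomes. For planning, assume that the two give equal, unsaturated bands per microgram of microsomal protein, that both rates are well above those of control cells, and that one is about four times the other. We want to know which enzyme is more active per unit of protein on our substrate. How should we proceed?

Go ahead with the plasmids you have. A shared vector causes trouble when it holds one protein far below its relative, as pcDNA3.1D does to human G6PC2 compared with G6PC1 in 832/13 cells. With a gap like that, you would compare both in a second high-expression vector before blaming the protein or giving up on its assay. Your enzymes are equally abundant and both activities are measurable, so one vector is enough.

1. Prepare the two expression plasmids, an empty vector, and a catalytically dead mutant that expresses normally, ideally one for each enzyme.
2. Transfect them side by side with equal amounts of DNA. Plan on three independent transfections, drawing on at least two plasmid preparations.
3. Harvest all the cultures together, prepare microsomes in the same way, and measure their total protein.
4. Blot dilutions of each preparation for V5. Record the loading-corrected signal from bands in the linear range, so that every rate has its own measure of enzyme abundance.
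5. Assay equal amounts of microsomal protein at the same substrate concentration, pH and temperature. Take several time points, and use the interval over which phosphate release is linear.
6. Subtract the empty-vector rate from every other rate. The dead mutants should sit near that background, showing that the extra phosphate comes from catalysis by the enzymes you introduced.
7. Divide each corrected rate by the V5 signal for the amount of microsomes assayed. With matched expression, this will be only a small adjustment between the enzymes.
8. Calculate the ratio of the two normalized activities within each transfection, and summarize the ratios with their spread.

If the readings are as you suppose, report that one phosphatase is about four times as active as the other per unit of enzyme under your assay conditions, and keep both in pcDNA3.1D.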